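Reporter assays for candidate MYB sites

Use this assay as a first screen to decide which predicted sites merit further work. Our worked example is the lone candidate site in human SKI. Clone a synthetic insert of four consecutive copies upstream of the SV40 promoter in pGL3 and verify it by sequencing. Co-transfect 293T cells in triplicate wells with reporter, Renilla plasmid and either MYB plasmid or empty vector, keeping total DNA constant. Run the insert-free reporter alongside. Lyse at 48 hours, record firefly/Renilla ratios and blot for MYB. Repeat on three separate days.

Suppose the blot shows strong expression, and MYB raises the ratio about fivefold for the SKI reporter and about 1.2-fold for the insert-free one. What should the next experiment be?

The insert-free reporter barely moves, so the insert accounts for roughly a fourfold response beyond any effect of MYB on the backbone or Renilla. Four tandem copies may well respond more strongly than the single site in SKI. That would matter if we were using the fold change to estimate regulation of the gene, but here the repeats are there to make a screen sensitive, and the only decision is whether the site merits further work. It does.

Next, test whether MYB occupies the endogenous site by ChIP-qPCR in cells that express both MYB and SKI, such as a myeloid leukaemia line. Use primers spanning the site, with input and IgG controls, a known MYB-bound region as a positive control and a distant region lacking the motif as a negative. Run three independent chromatin preparations. Reproducible enrichment over IgG and the negative region would place MYB at the site in its native setting. If you find it, knock down MYB and measure SKI mRNA to see whether expression depends on it.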